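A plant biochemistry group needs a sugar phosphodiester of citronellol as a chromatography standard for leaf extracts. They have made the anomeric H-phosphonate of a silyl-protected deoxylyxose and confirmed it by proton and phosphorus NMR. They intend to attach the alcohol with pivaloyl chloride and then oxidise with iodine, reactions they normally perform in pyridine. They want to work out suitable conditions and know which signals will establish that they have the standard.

Begin with what activation does. Pivaloyl chloride makes phosphorus ready to accept the alcohol, but it also makes the whole phosphorus group easier to lose from the anomeric carbon. Iodine oxidation creates a second activated intermediate with the same weakness.

Next consider the sugar. A silylated deoxypentose tolerates positive charge at that carbon relatively well, so substitution is easy. Pyridine is a nucleophile in enormous excess, and an N-glycosyl pyridinium salt can therefore become a major component of the mixture.

It follows that both stages need a base that accepts protons but struggles to reach carbon. The flanking methyl groups of 2,6-lutidine provide this, which leads to the following procedure.

1. Remove moisture by co-evaporating the salt with toluene and leaving it under vacuum overnight.
2. For each 0.1 mmol, add 1–2.4 mL of dry lutidine and 4–5 equivalents of citronellol, and stir for ten minutes.
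3. Introduce 2.5–4.5 equivalents of pivaloyl chloride dropwise at room temperature.
4. Because coupling is now slow, allow about 22 hours, letting ³¹P NMR decide the endpoint. Overrunning opens any cyclic disiloxane protection.
5. Oxidise for one hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, using 1 mL per 0.1 mmol.
6. Add thiosulfate in triethylammonium bicarbonate buffer and extract into chloroform.
7. Purify on silica with 0–10% methanol in chloroform plus 1% triethylamine, then wash with the buffer.

An intact linkage implies two observations: a phosphorus signal around −2 ppm in CDCl₃, and a 6–7.5 Hz coupling between phosphorus and the anomeric proton. Signals around −5 and −9 ppm instead belong to the pivaloyl phosphonate and pivaloyl phosphate.

Plan on about 40% for simple alcohols and roughly 25–45% for terpenols. These expectations come from a protected azidoarabinose, and the advantage over pyridine is unquantified, so check the lyxose on a small scale first.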